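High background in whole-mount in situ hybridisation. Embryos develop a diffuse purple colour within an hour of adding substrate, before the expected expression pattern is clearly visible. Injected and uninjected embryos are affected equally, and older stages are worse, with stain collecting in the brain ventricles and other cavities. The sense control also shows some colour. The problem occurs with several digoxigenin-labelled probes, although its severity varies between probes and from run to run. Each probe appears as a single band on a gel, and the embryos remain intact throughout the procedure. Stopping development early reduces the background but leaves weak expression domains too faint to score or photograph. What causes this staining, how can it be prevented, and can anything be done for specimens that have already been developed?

The likeliest cause is probe and antibody trapped in cavities, compounded by excess probe. Puncture the brain ventricles and other cavities with a fine needle before hybridisation, and titrate each probe down to about 0.1 to 0.5 µg/ml. Hybridise at 65 to 70 °C in 50% formamide and use prewarmed 0.2× SSC for the stringent washes, since cooling causes variable background.

Next comes nonspecific antibody binding. Block with 2% blocking reagent plus serum, use preabsorbed anti-DIG at about 1:5000, and wash at least six times, then overnight. Endogenous phosphatase or deteriorating substrate is less likely. Use fresh pH 9.5 buffer with 0.1% Tween and 1 to 2 mM levamisole, develop in darkness, and replace substrate as it discolours.

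To distinguish these, run embryos without probe, and others without either probe or antibody. If both stay clean, the probe is responsible. Colour only in the first implicates antibody, while colour in both implicates phosphatase or substrate. For weak domains, develop slowly at 4 °C, or try a longer probe.

Existing specimens can often be improved. Puncture and flush the cavities, then wash in methanol or ethanol for minutes to hours, watching closely because weak signal also fades. Rehydrate, postfix and photograph in glycerol. Heavy precipitate rarely clears, but sectioning may reveal cellular staining beside it.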